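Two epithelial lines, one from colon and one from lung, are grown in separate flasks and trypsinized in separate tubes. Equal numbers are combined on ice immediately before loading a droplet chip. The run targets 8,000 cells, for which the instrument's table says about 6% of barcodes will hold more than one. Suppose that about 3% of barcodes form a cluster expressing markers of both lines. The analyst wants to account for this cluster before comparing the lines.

The expected size of the cluster follows from the ways two cells can come to share a droplet.

1. There are two routes. Cells can arrive together by chance, or they can remain attached from where they grew. The instrument's table describes only the first.

2. In digested epithelial tissue, the second route can dominate. Different cell types share junctions, and estimated doublet rates can approach 30% even after sorting. There, a mixed cluster must be compared with a synthetic average of its parents, whatever the table says.

3. These lines grew in different flasks and met only at loading. No colon cell ever shared a junction with a lung cell. Incomplete trypsinization could leave pairs from one line, but those would carry just that line's markers. Only chance is needed to model mixed pairs.

4. Independent arrivals follow a Poisson distribution. With a small mean occupancy λ, about λ of all droplets are occupied and about λ²/2 hold two cells. The doublet share of occupied droplets is therefore d ≈ λ/2, which the table gives as 0.06.

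5. Let the lines make up fractions a and b of the suspension. A chance pair contains two colon cells with probability a², two lung cells with probability b², and one of each with probability 2ab.

6. The expected fraction of mixed barcodes is thus 2 × a × b × d. Here that is 2 × 0.5 × 0.5 × 0.06 = 0.03, or about 240 of 8,000 barcodes.

7. This matches the cluster's size. A further 3% or so should be chance pairs from the same line, lying within the main clusters.

The ordinary reading is right. Run routine doublet filtering at the tabulated 6%, remove the mixed cluster as chance co-encapsulation, and proceed to compare the lines. The cluster gives no reason to assume a higher rate.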